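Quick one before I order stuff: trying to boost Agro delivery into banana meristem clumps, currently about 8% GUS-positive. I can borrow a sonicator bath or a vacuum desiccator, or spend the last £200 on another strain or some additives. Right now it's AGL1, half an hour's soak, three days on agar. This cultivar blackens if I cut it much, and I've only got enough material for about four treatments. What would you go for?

I'd borrow both, sonicate briefly and then vacuum infiltrate. Sonication makes tiny wounds without cutting, and vacuum pulls bacteria between the primordia. AGL1 is already a good banana strain, so spend the money on acetosyringone, if you aren't using it, and antioxidants.

Split one batch of clumps evenly across these four treatments, ideally 20 or more each:

- Keep your current soak as the control.
- Apply vacuum for five minutes at about 0.8 bar below atmospheric, releasing slowly.
- Sonicate for 30 seconds in the bacterial suspension.
- Sonicate for 30 seconds, then apply the same vacuum.

Keep everything else identical, with bacteria at OD600 0.6, 200 µM acetosyringone in both suspension and agar, and 30 minutes' total contact. Blot well and coculture for three days in the dark at about 22°C. Given the blackening, add 100 mg/L filter-sterilised ascorbic acid throughout, and do any trimming a few days beforehand. Baths have hot spots, so use the same tube position and water level each time, and keep the water cool.

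Stain half of each group a few days after coculture, and grow the rest on with timentin but no selection for three weeks. Halve the stained clumps before they go into X-Gluc, since it penetrates poorly and you may be undercounting already. Make sure your GUS has an intron, or bacteria can give you false positives. With so few clumps, count spots on or near the meristems as well as percent positive, and choose the treatment with the most that still regrows well.

If sonication blackens them, drop to 10 seconds or use vacuum alone. If nothing beats the control, try five minutes at 45°C before inoculation, checking survival on a few clumps first, and then borrow EHA105. Whichever wins, expect chimeras and allow two or three multiplication rounds under selection.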